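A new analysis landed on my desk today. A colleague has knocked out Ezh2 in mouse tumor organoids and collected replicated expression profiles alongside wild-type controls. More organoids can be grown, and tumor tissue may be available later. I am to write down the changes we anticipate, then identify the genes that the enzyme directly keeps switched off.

The usual plan would be to predict Hox activation and judge the experiment by it, but that assumes targets carry over between culture systems. In mouse lung adenocarcinoma they do not. Monolayers turn Hox on, while null organoids leave it off, with H3K27me3 still covering those and other master-regulator promoters.

My written prediction will therefore be continued Hox silence and shifts in genes of the tissue's own lineage, the counterparts of Foxp2 in lung. I am extrapolating from a single model, so the unfiltered counts get the first look. Whether the knockout worked is a question for EZH2 and H3K27me3 westerns.

What I most need to request is a map of the mark in these very organoids, because it shows which genes have been uncovered. I will also ask for sorted tumor cells and analyze them on their own. A candidate must go up in both (log fold change over 0.5, FDR under 0.05) and have a peak reduced twofold or more. Before calling it methylation-dependent, I want to see it silenced again by functional EZH2 but not by a catalytic mutant.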